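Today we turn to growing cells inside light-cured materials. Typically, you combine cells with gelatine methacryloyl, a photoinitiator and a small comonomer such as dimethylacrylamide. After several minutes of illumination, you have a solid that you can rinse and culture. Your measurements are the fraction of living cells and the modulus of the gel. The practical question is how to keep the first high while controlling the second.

Do both the curing and the washing at about 4 °C. Allow one or two ten-minute washes, change the medium, and warm the cells last. Why isn't hurrying to a warm rinse enough? Most of the dimethylacrylamide can outlast a short cure, and its toxicity climbs steeply with temperature. As for the modulus, cooling beforehand raises it in some formulations, so standardise the cooling time and measure it when you switch. The survival benefit is known only for one fibroblast line and chemistry, so test yours against a room-temperature batch.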